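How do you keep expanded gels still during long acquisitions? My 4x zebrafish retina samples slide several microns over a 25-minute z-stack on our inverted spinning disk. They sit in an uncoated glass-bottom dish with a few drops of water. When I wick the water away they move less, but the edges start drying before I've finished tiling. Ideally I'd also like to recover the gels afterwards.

Coat the glass with poly-L-lysine. Expanded gels are negatively charged and grip it well, so you can keep them wet without their skating on a film of water.

1. Clean the glass with ethanol, or plasma if available. Cover it with 0.1% poly-L-lysine for 20 to 30 minutes, rinse three times with water and let it dry.
2. Make sure the gel has finished expanding, then trim it close to the retina. Check which face holds the tissue in an uncoated dish, because repositioning spoils the coating.
3. Wick the underside thoroughly with lint-free tissue, lay the gel sample side down, and press gently with a soft brush. Leftover water underneath is the usual reason it fails to stick.
4. After a minute or two, add a drop or two of water on top, without flooding the dish. Put wet tissue around the inside rim and close the lid.
5. Let the dish settle on the stage for 15 minutes, and reduce stage speed and acceleration for tiling.

Before a long run, image one landmark every minute for ten minutes. If dust on the glass moves with it, the problem is the dish clamp or thermal drift. If features move closer together, the gel is shrinking, so check for drying or stray salt.

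To recover the gel, flood the dish and ease a brush or coverslip under one edge. PBS helps by shrinking it and weakening its grip, and you can re-expand it in water later. If gels tear on removal, dilute the coating to 0.01%. Use a freshly coated dish each time.

If it still creeps, run a collar of 2% low-melting agarose, made in water, around the edges of the seated gel. You can cut that away afterwards. For overnight runs, two-part dental silicone makes a firmer, peelable surround. Any small residual drift can be registered out, so keep 10 to 15% overlap between tiles.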